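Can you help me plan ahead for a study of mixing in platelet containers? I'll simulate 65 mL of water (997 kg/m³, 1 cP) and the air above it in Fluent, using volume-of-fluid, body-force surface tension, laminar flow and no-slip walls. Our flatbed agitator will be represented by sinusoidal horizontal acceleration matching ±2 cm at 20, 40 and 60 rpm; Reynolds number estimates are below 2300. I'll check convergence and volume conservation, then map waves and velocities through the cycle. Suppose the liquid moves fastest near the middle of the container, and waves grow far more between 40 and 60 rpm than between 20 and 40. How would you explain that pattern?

Rocking the surface transfers water from one half of the container to the other. All of it crosses the middle, while the end walls stop horizontal flow, so speed peaks centrally and height changes peak at the ends.

Driving acceleration scales with frequency squared, giving a ratio of 1:4:9 across your settings. The response also grows as you approach the natural sloshing frequency. Assuming a container about 10 cm long with water 8 mm deep, that is roughly 85 rpm, giving approximate amplifications of 1.1, 1.3 and 2. Your actual dimensions will shift these figures.

The pattern is what you would expect from the fundamental sloshing mode, driven harder and closer to resonance at 60 rpm.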